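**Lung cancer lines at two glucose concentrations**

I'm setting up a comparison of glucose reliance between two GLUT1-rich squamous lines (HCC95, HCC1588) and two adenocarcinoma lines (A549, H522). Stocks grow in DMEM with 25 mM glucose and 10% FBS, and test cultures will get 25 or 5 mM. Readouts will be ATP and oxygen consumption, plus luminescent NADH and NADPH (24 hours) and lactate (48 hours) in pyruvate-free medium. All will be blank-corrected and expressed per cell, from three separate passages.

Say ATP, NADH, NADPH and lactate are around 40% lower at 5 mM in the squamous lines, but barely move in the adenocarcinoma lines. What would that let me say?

You could say that, under these culture conditions, the two squamous lines rely more on glucose supply to maintain glycolytic output, ATP and reducing power than the two adenocarcinoma lines do.

Since 5 mM is about the normal blood concentration, you might wonder whether GLUT1-rich cells simply take up more than they need at 25 mM. That could explain a fall in lactate alone. But cells regulate ATP closely, and shedding surplus uptake should leave it nearly unchanged. A 40% fall in ATP per cell, together with lower NADH and NADPH, indicates that the glucose was supporting their energy and redox pools and that other fuels did not make up the difference. The adenocarcinoma lines came from the same high-glucose stock medium, underwent the same switch and held steady.

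Report each line's 5 mM value relative to its own 25 mM value, showing all three passages and giving these as starting concentrations. Oxygen consumption will add whether the squamous cells raised respiration in an attempt to compensate.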